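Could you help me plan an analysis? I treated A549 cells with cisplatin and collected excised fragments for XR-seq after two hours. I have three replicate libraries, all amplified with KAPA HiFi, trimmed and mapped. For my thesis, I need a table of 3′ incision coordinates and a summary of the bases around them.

Most people would select plausible lengths and count read ends, but that retains false cuts. Your polymerase can amplify adapterless fragments through priming on adapter-like insert bases. Those bases get trimmed, pulling the end toward the adduct and creating a downstream motif.

Instead, tabulate by length how often each read's three downstream genomic bases equal your adapter's first three. Chance is their background frequencies multiplied together. If short reads show an excess, remove matching reads of every length, along with matching background sites. Do not extend them. Then build your table.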